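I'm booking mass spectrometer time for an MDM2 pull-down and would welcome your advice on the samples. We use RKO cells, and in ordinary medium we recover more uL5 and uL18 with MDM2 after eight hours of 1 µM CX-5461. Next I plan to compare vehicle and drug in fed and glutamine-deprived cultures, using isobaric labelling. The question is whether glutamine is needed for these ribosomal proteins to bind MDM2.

Run a small dosing pilot before you commit those channels. After glutamine withdrawal, 1 µM can leave pre-rRNA and p53 at vehicle levels. Cells go on translating uL5 and uL18, but with rRNA still available there is little reason for them to collect on MDM2. An empty pull-down would say nothing about their ability to bind.

1. Precondition dishes in each medium for 16 hours, then give vehicle or 1, 5 or 10 µM for eight hours.

2. Split each harvest between a p53 blot and 5′ external transcribed spacer RT-qPCR. Use the vehicle from the same medium as your reference.

3. Scale up the lowest dose that depletes pre-rRNA and induces p53. About 10 µM may do it, but that estimate is thinly supported, so trust your pilot. If only pre-rRNA responds, your binding hypothesis becomes worth testing at that dose.

4. Save an RNA aliquot from every pull-down culture to verify depletion. Also check γH2AX and include independently titrated BMH-21, since topoisomerase II effects could alter MDM2's partners.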